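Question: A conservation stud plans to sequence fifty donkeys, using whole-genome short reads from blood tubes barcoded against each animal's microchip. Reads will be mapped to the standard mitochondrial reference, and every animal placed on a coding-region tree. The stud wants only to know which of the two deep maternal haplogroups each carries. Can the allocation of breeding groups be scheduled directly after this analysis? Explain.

Model answer: Mislabelled tubes would be the first worry, but barcoding against microchips covers that. The subtler issue is that two unlike groups are measured against a standard drawn from one of them. Poor fit can then raise a score and be mistaken for biology, and donkeys from the more distant lineage may well show extra mixed and missing sites here.

To mislead anyone, however, those counts must be interpreted or used to reject samples. This plan keeps every animal and asks only for its haplogroup, which rests on many fixed differences across the coding region. Some ambiguous positions will not carry an animal across so deep a split.

One mapping to the standard reference is the normal way to assign lineages. The stud should build the tree and allocate its groups straight afterwards.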